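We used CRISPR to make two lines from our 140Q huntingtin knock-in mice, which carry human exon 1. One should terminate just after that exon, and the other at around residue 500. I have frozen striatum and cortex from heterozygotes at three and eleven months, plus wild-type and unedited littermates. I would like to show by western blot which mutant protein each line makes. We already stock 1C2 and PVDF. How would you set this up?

Bands in these mice arise from low, endogenous expression, and both proteolysis and incomplete splicing can produce exon 1-sized huntingtin. Your two lines may therefore show the same small band, with the longer predicted product never appearing.

Your most important purchase is mEM48, which detects the soluble fragment and its aggregates. Although 140 glutamines seem an ideal target for 1C2, it can give a false negative here. Order nitrocellulose too, because PVDF can lose the fragment while keeping longer forms.

1. Check that both alleles retain the mEM48 epitope, just after the proline-rich region of human exon 1.
2. Use the three-month tissue for soluble protein. Signal moves into aggregates with age, beginning in the striatum.
3. Sonicate in RIPA buffer with protease inhibitors, and load whole lysate on a 4-12% or 4-20% Tris-glycine gel.
4. Include wild type, unedited knock-in and an exon 1 transgenic with a similar repeat. Expect the transgenic signal to be much stronger.
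5. Transfer to nitrocellulose, including the stacking region where aggregates remain.
6. Probe with mEM48 at 1:50, then titrate against positive and wild-type lysates, since preparations vary in strength.
7. Look near 50 kDa in both lines, almost twice the fragment's calculated mass. Let the transgenic lane guide you, as Tris-acetate can shift the band to about 100 kDa.
8. Verify that wild type lacks the band, since mouse IgG heavy chain also sits at 50 kDa. Edited mice should keep it while losing the full-length mutant protein and larger fragments seen in unedited mice.
9. Establish each truncation site by sequencing. Comigration does not map a protein's end.

The antibody preference comes from mEM48's developers, the membrane evidence is limited, and results elsewhere are mixed. Check both choices against your existing supplies using duplicate lanes.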